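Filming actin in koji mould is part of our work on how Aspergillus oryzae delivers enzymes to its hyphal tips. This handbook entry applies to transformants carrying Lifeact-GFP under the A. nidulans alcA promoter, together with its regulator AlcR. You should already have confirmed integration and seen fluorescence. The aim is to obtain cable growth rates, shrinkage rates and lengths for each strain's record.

1. Start with minimal medium containing 2% threonine and 0.01% glucose. In A. nidulans, customary glycerol medium produces enough Lifeact to stabilize cables and slow their growth around sixfold. Threonine induction restrained by a little glucose gives less probe and largely restores movement.
2. Set up several glucose levels, such as 0.005%, 0.01% and 0.02%. The recipe has only modest support in A. nidulans, and koji mould needs its own calibration.
3. Match spore number, volume and incubation time across chambers, because expression may drift as glucose is used up.
4. Select the weakest signal that still allows tracking, and film in that medium. If cables are long, meshed or sluggish, raise the glucose slightly. Normal colony size does not rule out excess probe.
5. Capture frames 100–200 ms apart for 30–60 s, since cables turn over within seconds. Divide length change by time for each growth or shrinkage phase, and record peak length.
6. Cross-check with a separately calibrated GFP-tropomyosin strain. It must lack Lifeact, which would otherwise stabilize the cables both markers label.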